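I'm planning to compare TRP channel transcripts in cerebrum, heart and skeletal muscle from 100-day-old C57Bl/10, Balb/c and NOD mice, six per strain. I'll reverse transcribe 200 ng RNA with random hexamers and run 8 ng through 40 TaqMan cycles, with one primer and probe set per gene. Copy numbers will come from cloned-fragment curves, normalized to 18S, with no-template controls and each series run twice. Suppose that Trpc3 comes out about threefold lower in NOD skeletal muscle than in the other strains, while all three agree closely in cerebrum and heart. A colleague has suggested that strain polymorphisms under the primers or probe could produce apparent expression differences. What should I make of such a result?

Let's walk from tissue to signal and ask what each component could do specifically to NOD muscle. The primers and probe are meant to count transcripts, but they also sense sequence. A mismatch near a primer's 3' end or under the probe could cost the roughly 1.6 cycles that make a threefold difference, and a cloned standard wouldn't correct for it.

However, a NOD mouse carries the same alleles in every tissue, and we use the same oligonucleotides throughout. A mismatch penalty should therefore lower cerebrum and heart by about the same factor, and they agree closely across strains. To keep that explanation, we would need compensating threefold increases in both tissues, or a muscle-specific transcript that somehow presents a different binding site within the same amplicon. Both are far-fetched.

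Next come extraction, reverse transcription and the reference. Fibrous muscle can give poorer RNA or carry over inhibitors, but that applies to all three strains, and we compare muscle with muscle. Random hexamers copy both 18S and Trpc3, so normalization absorbs much of the variation in input and conversion. For the reference to create our result, 18S would have to read threefold higher in NOD muscle from the same 200 ng. Since ribosomal RNA makes up most of that mass, this is unlikely, and it would also drag down the other TRP transcripts. Tube adsorption and errors in the standard curve have no reason to single out one strain in one tissue.

Finally, some NOD mice are becoming diabetic by 100 days, which can alter muscle. That could contribute to a real difference, so glucose values would help explain its cause, but it wouldn't make the measurement false.

We should read this as a real, roughly threefold lower abundance of the assayed Trpc3 transcript in NOD skeletal muscle at this age. The cerebrum and heart results already answer your colleague's objection. Whether channel protein or activity is also lower remains a separate question.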